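An output with two possible sources cannot vouch for either one. Annexin A2, a cell-surface protein, is shortened both by plasmin and by another protease, probably from the culture serum. Because their fragments look alike, seeing the band says little about whether plasmin is active.

Nor does full-length protein prove that engineered bacteria have inserted phosphoserine at a stop codon. If the strain lacks the relevant termination factor, ordinary amino acids can occupy the site, and a poorly working system gives an excellent yield.

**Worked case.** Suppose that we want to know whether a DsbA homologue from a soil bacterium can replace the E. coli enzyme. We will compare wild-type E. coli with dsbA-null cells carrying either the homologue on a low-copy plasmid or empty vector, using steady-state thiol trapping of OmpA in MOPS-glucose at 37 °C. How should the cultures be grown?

Success is being judged by a product alone, so whatever else makes that product will mimic activity. Oxidized OmpA is the band or the yield, and background oxidation is the other protease or the ordinary amino acid. In flasks, even the empty-vector strain would look largely rescued, leaving little room to recognise a working homologue.

Because aerated cells oxidize OmpA without DsbA, its dependence is underestimated unless oxygen is limited. Inoculate all three strains thinly into 15 mL screw-cap tubes, fill completely and seal, keeping aerated counterparts alongside. Quench in cold TCA immediately after opening. Score rescue in the tubes, once the empty-vector control shows a marked loss of label.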